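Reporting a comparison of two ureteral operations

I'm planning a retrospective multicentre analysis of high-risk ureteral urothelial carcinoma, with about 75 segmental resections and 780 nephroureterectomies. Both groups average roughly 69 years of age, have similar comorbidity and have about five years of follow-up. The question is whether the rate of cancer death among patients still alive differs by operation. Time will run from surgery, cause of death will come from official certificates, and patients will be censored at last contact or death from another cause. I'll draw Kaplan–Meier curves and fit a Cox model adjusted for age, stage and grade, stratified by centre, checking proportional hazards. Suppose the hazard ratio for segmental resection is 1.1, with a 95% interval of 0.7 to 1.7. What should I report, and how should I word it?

At around 69, a fair number of patients will die of other causes, which compete with cancer death. Censoring those deaths would overstate absolute cancer mortality if you read one minus Kaplan–Meier as the probability of dying of cancer. However, you are asking about the rate among patients still alive. That is the cause-specific hazard, and censoring other deaths is the correct way to estimate it, so your Cox model stands.

Report patient numbers, cancer and other deaths in each group, follow-up, the proportional hazards check, and the curves with numbers at risk, noting that other deaths were censored. You could write:

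"After adjustment for age, stage and grade, with stratification by centre, we found no evidence that the rate of cancer death differed between segmental resection and nephroureterectomy (cause-specific hazard ratio 1.1, 95% CI 0.7 to 1.7). The interval is compatible with a rate from 30% lower to 70% higher after segmental resection."

Keep that second sentence, because an interval this wide does not support calling the operations equivalent.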